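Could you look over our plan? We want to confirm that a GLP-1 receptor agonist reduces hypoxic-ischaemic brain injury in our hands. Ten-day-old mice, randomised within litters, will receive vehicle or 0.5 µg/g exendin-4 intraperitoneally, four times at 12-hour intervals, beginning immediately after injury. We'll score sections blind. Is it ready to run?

I paused at the inherited dose, because a setting borrowed from one candidate can make another look poor. In medaka fish eggs, for instance, the customary injection site conceals the superiority of a DNA construct that works best in yolk.

In your model, that danger arises with semaglutide. At 0.5 µg/g it can cause prolonged hypoglycaemia and deaths, probably hiding its protection, so it calls for glucose measurements and a retest at a lower dose with glucose support.

But the problem requires a mismatch between drug and regimen. Your only drug is exendin-4, on the very schedule at which it protects injured mice of this age without hypoglycaemia. Run it as written, with all four injections and matching vehicle.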